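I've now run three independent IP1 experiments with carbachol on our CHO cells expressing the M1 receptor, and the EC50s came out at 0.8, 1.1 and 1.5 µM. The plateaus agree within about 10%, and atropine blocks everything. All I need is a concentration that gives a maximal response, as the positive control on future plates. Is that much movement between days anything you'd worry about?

No, that's good agreement. Your EC50s span less than twofold around a geometric mean of 1.1 µM, and two- to threefold between days is ordinary for a cell assay. With consistent plateaus and complete block by atropine, you can go ahead.

Use 100 µM carbachol. Assuming a Hill slope near one, that gives about 99% of the maximum at any of your three EC50s, so the drift won't show in your control.

For routine plates, I'd do the following:

1. Make a 100 mM stock in water, freeze small aliquots at −20 °C, and dilute into stimulation buffer on the day.
2. Include at least four carbachol wells and four vehicle wells per plate, and normalize to those. Match the DMSO if your test compounds contain it.
3. Keep cell number, LiCl concentration and stimulation time as they are, since all three affect how much IP1 accumulates.
4. Check that the maximal signal falls within the useful part of your IP1 standard curve, because competitive assays compress differences at the ends.

If you later screen antagonists, stimulate with roughly the EC80, about 4 to 5 µM, since 100 µM would mask weak competitive ones. Otherwise, just log the window between vehicle and carbachol, and thaw a fresh vial of cells if it shrinks steadily with passage.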